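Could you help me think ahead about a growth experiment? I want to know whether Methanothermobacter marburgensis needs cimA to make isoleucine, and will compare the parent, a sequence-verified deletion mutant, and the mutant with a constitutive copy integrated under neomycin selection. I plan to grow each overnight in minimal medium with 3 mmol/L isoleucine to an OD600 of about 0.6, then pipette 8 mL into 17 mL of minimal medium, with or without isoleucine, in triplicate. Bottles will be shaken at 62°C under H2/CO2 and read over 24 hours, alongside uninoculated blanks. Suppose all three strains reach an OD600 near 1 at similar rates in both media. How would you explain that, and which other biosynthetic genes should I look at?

Growth of the mutant in both media would suggest a second route to isoleucine, provided the unsupplemented bottles really lack it. However, transferring 8 mL of preculture into a final 25 mL carries over 32% of its medium. From a starting concentration of 3 mmol/L, that gives up to 0.96 mmol/L isoleucine.

The demand is much smaller. As rough estimates, an OD600 of 1 represents 0.4 g of dry cells per litre, containing about 0.3 mmol of isoleucine per gram, or 0.12 mmol/L. The preculture would therefore consume only about 0.07 mmol/L, leaving over 0.9 mmol/L after transfer. Growth from the starting OD of 0.19 to 1 takes just 2.4 doublings and needs about 0.1 mmol/L. Supply exceeds demand roughly ninefold, and isoleucine is stable at 62°C. Weak uptake could slow an auxotroph at the lower concentration, but the mutant's growth in the preculture fits adequate uptake. Neither the blanks nor the complemented strain would expose this carryover.

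The likeliest explanation is that all the cultures were fed isoleucine. Even a strict auxotroph could give these curves, so they say nothing about whether cimA is required and do not yet justify a gene search. The cells should be washed twice anaerobically in isoleucine-free medium, inoculated at an OD near 0.01, and followed through two or three serial transfers, keeping carryover at about 1 µmol/L or less. If cimA provides the only effective route, the mutant will stall without isoleucine while the parent and complemented strain grow.

Only if growth persists should other genes be pursued. Candidates are leuA-type synthases with citramalate side activity, any ilvA-like threonine dehydratase, and ferredoxin-dependent 2-oxoacid oxidoreductases such as por and vor, which could carboxylate propionyl-CoA or 2-methylbutyryl-CoA if those precursors are available.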